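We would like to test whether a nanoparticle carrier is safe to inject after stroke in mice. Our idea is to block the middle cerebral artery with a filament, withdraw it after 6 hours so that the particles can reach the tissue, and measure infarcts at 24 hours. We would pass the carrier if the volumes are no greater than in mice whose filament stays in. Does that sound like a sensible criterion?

That criterion could fail a harmless carrier. In male hypertensive rats with a snare, reopening at 6 hours can itself give 24-hour infarcts about 1.5 times the permanent size. Results differ between labs, and mice with filaments need their own check. Randomize to permanent occlusion with sham withdrawal, vehicle with 6-hour withdrawal, and carrier with 6-hour withdrawal. Confirm reflow and measure blind. The first two groups show whether reopening enlarges your infarcts, though claiming extra tissue loss requires an endpoint at 7 days or later. Judge the carrier against the reopened vehicle mice.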